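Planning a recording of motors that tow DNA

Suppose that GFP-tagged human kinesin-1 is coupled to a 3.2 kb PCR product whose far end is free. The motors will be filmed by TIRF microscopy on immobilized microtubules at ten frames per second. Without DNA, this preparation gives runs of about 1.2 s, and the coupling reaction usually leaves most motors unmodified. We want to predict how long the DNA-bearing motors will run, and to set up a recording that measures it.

Expect runs roughly 35-50% longer, or about 1.6-1.8 s. A drag calculation gives far less than a piconewton and suggests no change, but a visible run ends only when the motor escapes the microtubule. The DNA slows diffusion about tenfold, so a detached motor has longer to rebind. Diffusing tens of nanometers takes about x²/(2D), where x is distance and D is the diffusion coefficient. This is still under a millisecond, so the camera merges consecutive runs.

Choose movie length, illumination, and microtubule length to accommodate a doubled mean. Label the DNA in a second color and score colocalized runs separately, because pooling buries the effect. Fit these and the bare motors with the same minimum duration, and bootstrap the ratio of means. Then use τ_cargo = τ_bare/(1 − p), where p is the probability that an escape becomes an unseen rebinding. This assumes brief gaps and an unchanged intrinsic detachment rate.

Confirm that velocity is unchanged and that DNA alone does not stick. The evidence is limited and rebinding is inferred, so test whether shorter DNA or higher salt shrinks the ratio.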